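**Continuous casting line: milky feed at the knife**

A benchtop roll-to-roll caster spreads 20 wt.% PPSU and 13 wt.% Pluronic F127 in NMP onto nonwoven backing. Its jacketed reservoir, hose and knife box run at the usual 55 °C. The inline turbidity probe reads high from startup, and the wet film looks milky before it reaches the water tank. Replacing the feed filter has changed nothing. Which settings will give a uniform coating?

**Diagnosis.** Raising the jacket temperature cannot clear this feed. The formulation demixes as it warms, and at 20 wt.% PPSU with 10–15 wt.% F127, the two-phase range extends from 20 °C to around the solvent's boiling point. Simply switching off the heaters is also insufficient. The feed needs a cold excursion to become homogeneous, after which it remains temporarily clear at room temperature because demixing is sluggish.

**Corrective action.**

1. Prepare the feed off the line. Stir hard at 120 °C for about 5 hours, then degas it closed at 60 °C for about 12 hours. These must be its last heated steps.
2. Let it cool to room temperature, and gently recombine any layers.
3. **Chill the sealed vessel until its contents are at about −16 °C.** Gel formation is acceptable. Try an overnight hold, remembering that a large vessel cools slowly.
4. Meanwhile, turn off the reservoir, hose and knife heaters. Clean out the old feed, and let everything that touches the dope before the bath reach room temperature.
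5. Allow the vessel to recover to 20–25 °C on its own, closed against condensation. Budget a few hours, or more for a large charge.
6. Load it only when it is transparent, smoothly flowing and free of layers and lumps. If it is still hazy, chill it for longer.
7. Start coating promptly. If the feed is too viscous for the usual settings, slow the line, since warming this metastable liquid risks separating it again.
8. Follow the probe signal and a sealed reference sample, and size later batches to run out before haze returns.

**Before a full run.** Experience with this treatment is narrow, and there is no established cold hold or storage life. Put small portions of your own materials through different hold times, and note how long each stays clear.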